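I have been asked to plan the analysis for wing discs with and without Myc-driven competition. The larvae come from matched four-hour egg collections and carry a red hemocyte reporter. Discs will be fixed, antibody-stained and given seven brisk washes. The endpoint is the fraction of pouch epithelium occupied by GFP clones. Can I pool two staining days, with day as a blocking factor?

Most people would worry about larval age, but the matched collections cover that.

What catches my eye is the hard rinsing before a comparison. Material that is held unequally is recovered unequally, as when treated bacterial films release less of their dye into ethanol and a real increase goes unseen.

On discs, unwashed hemocyte loads can be erratic, three or four gentle washes can reveal recruitment, probably through tighter adhesion, and rough ones can erase it. Labs disagree, so for hemocyte counts I would check a wash series.

But that matters only if the detachable cells enter the measurement. My clones belong to the fixed epithelium, and stripping every hemocyte would leave their area unchanged. I will keep the washes, stain both genotypes on each day, and pool the clone fractions with day as a block.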